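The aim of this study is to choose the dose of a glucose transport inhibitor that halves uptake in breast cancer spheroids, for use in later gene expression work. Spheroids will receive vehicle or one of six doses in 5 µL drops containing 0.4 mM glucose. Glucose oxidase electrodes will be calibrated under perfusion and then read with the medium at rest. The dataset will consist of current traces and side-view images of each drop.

Dose fitting will wait until the readout has been verified. These electrodes detect hydrogen peroxide, whose buildup in still drops can mask glucose loss and distort the dose curve.

Every drop will carry an enzyme-free, hydrogel-coated electrode, and every run will include tissue-free drops and calibrations at both ends. Direct conversion will be accepted only if enzyme-free current is minor and tissue-free drops read correctly, allowing for evaporation.

If peroxide is substantial, background-subtracted current will be multiplied by the remaining volume fraction, V/V0, and fitted over several hours to a·exp(−kP·t) + c·exp(−kt). The clearance constant kP will come from stopping flow on peroxide alone. The tissue constant will be kS = k − S/(F·V0), where S is the calibration slope, F is Faraday's constant, and V0 is the starting volume. This assumes first-order uptake and a thin coating that collects half its peroxide.

We will select the dose that halves kS relative to vehicle. Because the model has little validation, glucose assays of harvested drops must confirm that choice.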